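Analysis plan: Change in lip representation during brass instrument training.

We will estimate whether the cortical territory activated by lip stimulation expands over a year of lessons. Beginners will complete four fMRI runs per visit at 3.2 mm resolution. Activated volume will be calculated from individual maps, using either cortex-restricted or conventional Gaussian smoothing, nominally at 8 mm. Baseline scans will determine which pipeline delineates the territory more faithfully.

Because restricted smoothing averages fewer voxels at equal FWHM, it could win merely by blurring less, and blur alters activated volume. We will therefore pass repeated unit-variance white noise through each participant's pipelines, compute N = 1/output variance in gray matter, and narrow a Gaussian until median N matches, checking this approximate match against real residual variance. Restricted smoothing will be adopted only if it outperforms both that Gaussian and no smoothing against independent runs. Otherwise, territory will be measured at both visits with the best-performing Gaussian or unsmoothed option.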